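This method is for mitochondrial stress tests on macrophages infected with mycobacteria. The usual test injects oligomycin, FCCP and then rotenone/antimycin A, and subtracts the final oxygen consumption rate (OCR) as non-mitochondrial background. In THP-1 and human monocyte-derived macrophages infected for a day with live Mycobacterium tuberculosis at five bacteria per cell, that final rate exceeds the starting baseline. The subtraction removes so much that basal respiration, and by the same arithmetic proton leak, comes out negative.

Prior FCCP exposure inflates the final reading in these cells. The extra oxygen might be consumed by an NADPH oxidase burst, but another host oxidase or the intracellular bacteria could also be responsible. Omitting FCCP restores positive values.

For such infections, give every condition, including uninfected controls, matched wells that never receive FCCP. Each condition needs its own background, because heavy infection raises non-mitochondrial OCR even without FCCP. In these wells, record a baseline, inject oligomycin, and then inject rotenone/antimycin A. One workable set of final concentrations is 1.5 µM oligomycin, with rotenone and antimycin A at 0.5 µM each for THP-1 cells or 2.5 µM each for monocyte-derived macrophages, and 1 µM FCCP in the standard wells only.

Take the OCR after rotenone/antimycin A in the FCCP-free wells as the background. Basal respiration is baseline OCR minus this background, and proton leak is OCR after oligomycin minus this background. ATP-linked respiration, the drop after oligomycin, needs no correction. Maximal respiration still requires the FCCP wells, and this method does not establish the background during their peak. Calculate it with both backgrounds to see whether your conclusion depends on the choice.

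The overshoot is established for heavy, live M. tuberculosis infection in these two human cell types. With lighter infections, other macrophages or other pathogens, include FCCP-free wells anyway if there is room, and check before committing extra plates. To check, run uninfected and the most heavily infected cells with FCCP or vehicle on one plate, and compare their final rates with each other and with baseline. The usual calculation is right when the FCCP and vehicle wells agree and finish below baseline.

By default, for human macrophages heavily infected with M. tuberculosis, include FCCP-free wells from the first experiment and use their background for basal respiration and proton leak.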